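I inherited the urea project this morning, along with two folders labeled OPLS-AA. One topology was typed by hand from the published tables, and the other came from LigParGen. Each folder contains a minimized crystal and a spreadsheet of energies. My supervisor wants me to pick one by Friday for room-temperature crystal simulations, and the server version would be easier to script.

I should treat these as two force fields, because the server calculates its own charges. For urea they are much stronger, which probably explains why that model collapses into a dense amorphous solid. The folders cannot settle my choice, since minimized lengths and cohesive energy can both look respectable despite collapse.

I'll compare the charge columns, then give each model 10 ns or longer at 300 K and 1 bar, with five cells per side and separate axis scaling. If the frames show jumbled, immobile molecules, that model is out. Whichever keeps the experimental arrangement goes on to solution tests.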